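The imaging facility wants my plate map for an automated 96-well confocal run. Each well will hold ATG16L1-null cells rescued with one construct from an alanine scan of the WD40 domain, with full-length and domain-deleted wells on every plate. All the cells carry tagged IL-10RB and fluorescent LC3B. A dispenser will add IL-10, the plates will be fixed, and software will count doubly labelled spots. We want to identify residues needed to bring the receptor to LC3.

My map needs an extra dispensing step, with bafilomycin A1 going into every assay well ahead of the cytokine. Automation gives me more cells, but each image is still a snapshot of what is probably a short encounter. With IL-10 alone, I would be measuring near-background values very precisely across the plate.

The scan targets WD40, and bafilomycin does inhibit the V-ATPase-driven lipidation that uses this domain. That is no reason to omit it here, because IL-10RB/LC3 overlap emerges under the drug and remains WD40-dependent.

I will program 90 minutes at 100 nM, followed by 30 minutes with 50 ng/ml IL-10 and the drug still present. The software should export each cell's LC3-positive fraction of receptor spots, its total receptor spots, and a shifted-channel estimate of chance overlap. I will reserve drug-only wells and normalise within plates as (mutant − deleted)/(full-length − deleted).

These conditions are not validated for subtle mutants. A controls-only plate will set the shortest workable exposure, and I will not call hits on any plate whose controls fail to separate.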